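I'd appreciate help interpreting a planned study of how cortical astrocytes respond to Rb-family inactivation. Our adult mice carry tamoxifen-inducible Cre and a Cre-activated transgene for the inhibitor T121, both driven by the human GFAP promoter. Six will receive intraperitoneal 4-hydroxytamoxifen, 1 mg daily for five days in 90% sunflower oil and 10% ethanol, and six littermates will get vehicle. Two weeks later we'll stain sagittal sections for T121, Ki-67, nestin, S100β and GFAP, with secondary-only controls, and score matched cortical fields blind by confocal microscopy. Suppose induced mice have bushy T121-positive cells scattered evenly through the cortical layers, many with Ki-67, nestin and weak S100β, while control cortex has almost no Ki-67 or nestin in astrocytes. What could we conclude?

You could conclude that inactivating the Rb family drives many resident cortical astrocytes back into the cell cycle and toward a less mature, progenitor-like state. That would indicate that adult astrocytes need continuing Rb-family activity to remain quiescent and fully differentiated.

Ki-67 shows that the T121-positive cells are cycling, while the gain of nestin and weakening of S100β indicate a loss of mature character. Their bushy shape identifies them as protoplasmic astrocytes even as their markers change. The near absence of Ki-67 and nestin in vehicle-treated littermates, scored blind, shows that this is neither the normal state of the cortex nor a response to the injections.

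The human GFAP promoter is also active in neural stem cells of the subventricular zone and dentate gyrus, so it is natural to wonder whether the cortical cells could be their descendants. For that to explain your result, large numbers of progeny would have to abandon their usual destinations in the olfactory bulb and granule cell layer, cross the white matter, disperse through every layer of an uninjured adult cortex and grow elaborate astrocytic arbors, all in two to three weeks. Such an influx should leave a gradient, densest near the ventricle and corpus callosum, with simple, elongated migrating cells along the way. Evenly scattered bushy cells instead match the distribution of the astrocytes already there. Stem cells may well recombine in these mice, but they are not a credible source of this pattern.

The staining supports partial dedifferentiation of cortical astrocytes in place, with self-renewal and multipotency being separate, functional questions. Report the fraction of T121-positive cells showing each marker change, alongside the values for control astrocytes, and use the mouse as the unit of analysis, with six per group.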